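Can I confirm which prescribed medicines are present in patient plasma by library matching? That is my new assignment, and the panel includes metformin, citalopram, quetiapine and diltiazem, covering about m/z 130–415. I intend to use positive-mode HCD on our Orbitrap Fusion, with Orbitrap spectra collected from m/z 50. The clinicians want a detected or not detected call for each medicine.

A good match needs the heavier fragments too, and my scan range puts them at risk. A Fusion can under-detect fragments above about five times the first mass, which here means above 250. Metformin would be fine, but the larger drugs could score poorly even when present.

I won't assume ours does this, since there are only some unquantified spectra to go on and outcomes are mixed among labs. Quetiapine, at 384, makes a handy test because it has fragments at 221, 253 and 279. I'll infuse it and toggle between first masses of 50 and 85 several times, leaving the rest alone. Then I'll compare raw intensities above 250 and at 85–250.

The higher start would discard metformin's fragments at 60 and 71. I could try a separate scan from 50 for those, though I'd have to show that it helps.

If the heavier ions repeatedly improve while the lighter ones barely move, I'll screen from 85 and verify the standards' library matches. If they don't improve, I'll screen from 50.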